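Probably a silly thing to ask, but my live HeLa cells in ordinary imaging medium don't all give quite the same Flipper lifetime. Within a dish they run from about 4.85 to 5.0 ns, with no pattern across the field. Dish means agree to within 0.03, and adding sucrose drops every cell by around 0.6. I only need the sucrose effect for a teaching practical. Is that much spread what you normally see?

Yes, a spread of 0.15 ns between live HeLa cells is normal. Cells differ a little in lipid composition and shape, and each lifetime fit carries some photon noise. Your dish means agree closely, and the sucrose drop is four times the whole spread and in the expected direction, so there is nothing to fix.

For the practical, I would keep your protocol and have the students do the following:

1. Image five to ten cells before adding sucrose, then the same cells at a fixed time afterwards, so each cell is its own control.
2. Add the sucrose gently, made up in imaging medium at the dish's temperature, since temperature also affects Flipper lifetime.
3. Refocus and redraw the plasma membrane regions, because the cells will have shrunk.
4. Keep the acquisition and fit settings the same, and plot each cell's two values joined by a line.

Give each group a freshly stained dish, as the dye gradually reaches internal membranes with shorter lifetimes. Fix the colour scale at about 4.0 to 5.2 ns too, because autoscaling can hide the drop and exaggerate the small differences between cells. Your existing data will make a good backup if anyone loses a dish on the day.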